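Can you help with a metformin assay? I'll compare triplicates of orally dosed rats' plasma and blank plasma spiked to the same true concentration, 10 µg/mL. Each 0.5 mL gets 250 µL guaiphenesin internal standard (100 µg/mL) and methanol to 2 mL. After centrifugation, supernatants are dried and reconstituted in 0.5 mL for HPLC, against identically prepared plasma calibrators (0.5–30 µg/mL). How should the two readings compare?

For the readings to differ, something about metformin that has passed through a rat would have to change its recovery or signal relative to metformin added in the tube. The usual candidates are protein binding and metabolites that coelute or revert to the parent. Metformin binds negligibly to plasma proteins and is cleared largely unchanged, so neither should matter at 10 µg/mL. It does enter red cells slowly, but you are spiking separated plasma and comparing equal true plasma concentrations, so that creates no gap.

Recovery during preparation is the other consideration. You add 1.25 mL of methanol to 0.5 mL of plasma and 0.25 mL of internal standard, which should precipitate most of the protein. Some liquid will remain in the pellet, and the very polar metformin may not be recovered to quite the same extent as guaiphenesin. Neither should evaporate appreciably under gentle drying. To separate your two readings, though, the relative recovery would have to differ between dosed and blank plasma by more than the assay scatter, and there is no good reason for that. Your identically prepared plasma calibrators account for losses shared by both.

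Each tube starts with 5 µg of metformin and 25 µg of guaiphenesin. Reconstituting in 0.5 mL restores the original plasma volume, giving nominal concentrations of 10 and 50 µg/mL before losses, with metformin comfortably inside your calibration range.

You should therefore get essentially the same peak area ratio from both sets, and both should read about 10 µg/mL. As a rough expectation, the means should agree within 5 to 10%, with no consistent bias in either direction. Read them directly from the plasma curve, without an additional dilution or recovery correction.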